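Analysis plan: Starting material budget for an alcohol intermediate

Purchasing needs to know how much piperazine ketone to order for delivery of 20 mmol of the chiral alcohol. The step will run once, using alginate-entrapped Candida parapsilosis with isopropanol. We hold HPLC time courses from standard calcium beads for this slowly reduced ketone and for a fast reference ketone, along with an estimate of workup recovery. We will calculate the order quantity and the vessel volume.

The budget will be fixed only after the gelling ion is chosen. Fresh zinc beads can convert sluggish amino ketones considerably further than calcium beads, so treating our existing conversion as the yeast's ceiling could inflate the order. Zinc's faster decline during reuse carries no cost in a one-time preparation.

We will cure portions of one cell slurry for 12 hours in chilled 2% w/v zinc chloride or calcium chloride and wash them in Tris. Both will be assayed on the target at 2, 4, 8 and 24 hours, using 0.3 g beads per mL, 10 mM ketone and 4% v/v isopropanol at 30 °C. The reference ketone is excluded because its early plateau masks differences.

For each gel, ketone required in mmol equals 20 divided by the product of fractional conversion and fractional recovery. Reaction volume in liters equals that amount divided by 10.

Zinc is the provisional choice, subject to acceptable enantiomeric excess. Because its advantage varies by substrate and has little replication, we will use our own duplicate measurements and confirm them at intermediate scale before ordering.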